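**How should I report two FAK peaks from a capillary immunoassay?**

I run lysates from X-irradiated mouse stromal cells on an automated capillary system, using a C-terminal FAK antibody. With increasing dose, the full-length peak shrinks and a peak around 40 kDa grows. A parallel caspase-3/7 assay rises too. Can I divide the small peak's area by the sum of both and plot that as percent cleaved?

**Best answer:** Run irradiated cells that lack full-length FAK before giving that ratio a name. Use a matched knockout that disrupts an upstream exon and leaves the gene's internal promoter and downstream exons intact. Include parental cells and unirradiated controls.

That promoter drives FAK-related non-kinase (FRNK), which carries your epitope and is about 40 kDa. In some cells, DNA damage turns it on while FAK is removed by a separate process. Your instrument identifies proteins by size and antibody binding, just as a western does, so it cannot reliably tell FRNK from a fragment. Your ratio could climb with no FAK cleavage at all, whatever the caspase assay says.

If the peak still grows in the knockout, it does not need FAK as a precursor. Support that finding with RT-PCR for FRNK's unique noncoding first exon, and check that the peak survives a confirmed caspase block with QVD-OPh. A peak that needs both FAK and caspase activity favors real cleavage. Meanwhile, plot the two areas separately and label the smaller species "40 kDa C-terminal immunoreactive peak."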